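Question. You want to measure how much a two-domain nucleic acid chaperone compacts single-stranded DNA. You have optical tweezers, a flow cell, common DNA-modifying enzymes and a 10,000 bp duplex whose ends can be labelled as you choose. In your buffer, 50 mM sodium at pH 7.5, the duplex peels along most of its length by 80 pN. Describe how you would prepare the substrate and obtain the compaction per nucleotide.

Model answer. The quickest preparation, melting by force, leaves an idle strand hanging from the one under tension. Extension reports shape only so long as the load stays where it was. Whenever an idle elastic element is recruited alongside a working one, the force on each falls, and the pair recoils.

A chaperone that holds both strands could probably recruit the peeled complement in this way. The recoil would be counted as compaction, and might be many times the real effect.

I would therefore begin by calculating that signal. An extensible freely jointed chain with contour length 0.565 nm/nt, persistence length 0.72 nm and stretch modulus 800 pN shortens by about 0.05 nm/nt when its load falls from 80 to 40 pN. Coupling alone could thus remove nearly 500 nm from this overstretched duplex.

For the measurement itself, I would label both ends of the same strand, attach the beads, and remove the other strand with an exonuclease. After confirming that the bare tether follows the polymer model, I would add protein at constant force, and use the binding and washout rates to establish occupancy. Compaction is then the shortening divided by 10,000 nucleotides. Because tension suppresses it, I would report values at several forces from 80 down to 10 pN, below which secondary structure complicates the reading.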